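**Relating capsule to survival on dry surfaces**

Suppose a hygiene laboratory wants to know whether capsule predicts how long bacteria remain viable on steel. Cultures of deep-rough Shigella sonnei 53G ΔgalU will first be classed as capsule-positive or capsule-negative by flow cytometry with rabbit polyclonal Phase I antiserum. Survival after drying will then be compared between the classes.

A quick live stain could put encapsulated cultures in the negative class, making the survival comparison meaningless. This mutant stains feebly and unpredictably alive, yet strongly and specifically once fixed.

Set aside live cells for drying. Dilute a separate, unwashed sample to 2 × 10^7 CFU/mL in PBS containing 0.5% formalin, and shake it overnight at room temperature. Only then wash it and apply antiserum at 1:5000, followed by fluorescent secondary. Formalin added only after the antibodies comes too late. Classify every culture from its fixed sample, after subtracting secondary-only fluorescence.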